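Comparing the two faces of a mouse ear is meant to reveal how much pigment ultraviolet light adds to the exposed one. For unknown reasons, deep pigment also declines on the shaded face, which exaggerates the gain.

A plant hormone sensor reports signalling as a drop in a degradable fluorescent protein relative to a stable one. At the shoot tip's centre, the ratio dips even without the degradation tag. Nobody knows why, but signalling is overestimated there.

The shared pattern is a comparison that shifts without a matching change in its target.

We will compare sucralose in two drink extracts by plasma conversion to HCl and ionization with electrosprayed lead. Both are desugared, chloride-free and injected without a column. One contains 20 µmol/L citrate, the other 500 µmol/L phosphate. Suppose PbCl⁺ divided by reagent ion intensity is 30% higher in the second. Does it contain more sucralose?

Match the parts:

- Exposed face: PbCl⁺.
- Fading shaded face: reagent ions consumed by phosphate.
- Dip without a tag: a raised ratio without extra chlorine.

Equal sucralose could therefore give this result. With lead, reagent depletion overstates chlorine signal loss about threefold in phosphate, probably because the PbH₂PO₄⁺ formed still ionizes HCl. Aqueous formation constants are a good guide to this chloride selectivity. Inspect the undivided signals, measure a fixed chlorine standard in each matrix, and correct by those responses. Claim a difference only if it survives and spikes are fully recovered.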